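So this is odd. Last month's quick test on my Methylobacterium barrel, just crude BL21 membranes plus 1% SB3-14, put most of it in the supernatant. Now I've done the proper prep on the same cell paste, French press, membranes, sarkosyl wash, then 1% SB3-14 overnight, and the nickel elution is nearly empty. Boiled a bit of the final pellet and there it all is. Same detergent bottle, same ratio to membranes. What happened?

My best bet is the sarkosyl wash. It suits many barrels, but can leave one expressed in E. coli insoluble in a detergent that extracts it from untreated membranes, so the stuck protein need not be misfolded. The mechanism is uncertain. If your quick test included lysozyme or EDTA and the French press prep did not, that would widen the difference, as would doing the overnight step cold.

The other real possibility is that the quick test flattered you. If you cleared it in a microfuge, small membrane fragments or aggregates could have stayed up and looked soluble. Misfolded barrel also survives a sarkosyl wash, and a boiled sample cannot distinguish it from folded protein.

To tell these apart, make a little crude membrane from the same paste and wash half with sarkosyl. Extract both in equal volumes of 1% SB3-14 for two hours at room temperature, spin at 100,000 g for 45 minutes, and compare equivalent amounts of the sarkosyl wash, supernatants and pellets, boiled and unheated. If only the unwashed half extracts, drop the wash and let nickel and gel filtration do the cleaning. If both extract, suspect temperature or poor resuspension in the big prep. If neither does, look to last month's lysis conditions or spin. If you plan to use TEV, test cleavage before scaling up, since SB3-14 can inactivate it. Extracting with 5% Elugent is an alternative.

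Meanwhile, keep the stubborn pellet. Simply swapping detergents may not free the protein, so homogenise some thoroughly in 20 mM Tris pH 8 with 5 mM EDTA and 0.2 mg/mL lysozyme. After 30 minutes, add SB3-14 to 1% and NaCl to 0.4 M, and mix for an hour or two at 30 to 37 °C. This loosens both the LPS and the cell wall. Remove the EDTA before loading onto nickel.

If the protein will not extract from untreated membranes either and shows no heat-dependent shift, try 8 M urea on a portion of the pellet. Ready dissolution would point to inclusion bodies, in which case I would refold from that pellet or express again at 18 to 20 °C with less inducer.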